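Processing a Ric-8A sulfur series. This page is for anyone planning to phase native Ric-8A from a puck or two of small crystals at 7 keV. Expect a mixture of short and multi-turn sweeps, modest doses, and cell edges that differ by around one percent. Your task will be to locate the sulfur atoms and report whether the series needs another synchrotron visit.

Weak Ric-8A measurements can contain an anomalous signal that disappears during merging. AIMLESS near its defaults leaves almost no sulfurs locatable, yet the same observations give some 90% of them through phenix.scale_and_merge.

1. Run phenix.scale_and_merge on the unmerged files. This choice matters most. Avoid BLEND synthesis, which relies on AIMLESS.
2. Include every crystal unless a subset is plainly better. Near-zero individual correlations are expected, and cell differences of this size do not justify keeping only the tightest cluster.
3. Set minimum_datafile_fraction to 0.05 when sweep lengths differ greatly, because the default of 0.30 can discard short ones.
4. Give SHELXC/D up to 10,000 trials, cutting at d″/σ of about 1.3–1.4 to exclude shells dominated by noise.
5. Pick a solution from an isolated high CCall/CCweak group and apply density modification, since the map confirms the sites.
6. If strong signal yields nothing, change to another search such as PRASA, because searches can fail on solvable data.
7. Request a visit if the Phenix merge itself is weak, and spend it on long, gentle helical sweeps of the best crystals.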